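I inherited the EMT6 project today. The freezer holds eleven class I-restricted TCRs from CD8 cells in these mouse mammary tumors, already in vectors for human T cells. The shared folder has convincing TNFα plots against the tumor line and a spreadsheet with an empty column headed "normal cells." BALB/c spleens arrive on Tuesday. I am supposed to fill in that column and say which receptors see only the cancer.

My first instinct is to copy the existing assay, but what would a blank mean? Tumor plots only show that TNFα works with a strong stimulus. Spleen probably offers less antigen, and T cells can degranulate at stimulation levels that barely yield cytokine. I could end up writing "negative" beside a self-reactive receptor. I need CD107a as my lead measurement, with TNFα from the same wells.

I'll check that the vectors supply mouse CD8α and CD8β, since poor help from human CD8 would also hide weak recognition. All eleven, plus several irrelevant TCRs, will meet medium, EMT6 and dye-marked splenocytes. I want cultured splenocytes as well as fresh ones, because this reactivity can show on cultured cells, although nobody has established why.

How faint a response can I see? The grounds for preferring CD107a are only qualitative, so I'll dilute a known peptide on splenocytes until its TCR loses each signal.

On the day, fluorescent anti-human CD107a goes in with the cells, or I'll miss its brief visits to the surface. Brefeldin A and monensin follow at hour one. At hour five I'll stain viability, both species' CD8, mouse TCRβ and intracellular human TNFα, then gate live, dye-free human cells with the introduced receptor and coreceptor.

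I'm fixing the rule now. For each marker I subtract whichever is larger, the receptor's medium value or the irrelevant receptors on matching targets. If the remainder on spleen repeatedly tops three standard deviations of my negatives, I enter "self-reactive," and CD107a can earn that entry by itself. The old TNFα fold cutoff won't suit a different baseline. Marginal cases get class I blockade.

Only double negatives with working controls get "provisionally tumor-specific." I'll note underneath that other organs remain untested and that spleen recognition doesn't establish harm in an animal.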